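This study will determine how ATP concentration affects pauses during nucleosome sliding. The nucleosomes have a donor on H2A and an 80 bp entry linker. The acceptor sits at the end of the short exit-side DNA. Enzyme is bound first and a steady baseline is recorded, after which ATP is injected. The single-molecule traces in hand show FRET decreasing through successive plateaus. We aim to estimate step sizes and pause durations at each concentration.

Label-induced failed attempts are a concern when an internal entry-side dye is pulled into the core. Evidence for that effect is limited and varies between laboratories, so such constructs merit a gel comparison with unlabelled nucleosomes. Our acceptor is on the exit side and moves away from the core, so this obstruction does not apply. Binding is already included in our baseline.

We will therefore read the ATP-triggered decreases as sliding. After excluding blinking and bleaching, we will fit steps within one octamer labelling class and compare their sizes and dwell times across ATP concentrations.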